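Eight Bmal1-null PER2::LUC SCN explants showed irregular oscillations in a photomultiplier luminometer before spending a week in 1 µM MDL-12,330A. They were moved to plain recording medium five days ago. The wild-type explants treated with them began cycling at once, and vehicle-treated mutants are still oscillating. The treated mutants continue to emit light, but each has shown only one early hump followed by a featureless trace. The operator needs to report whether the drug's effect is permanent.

Wash the explants out a second time and keep recording before reporting anything. Mutants exposed to this drug or to H-89 for days commonly need two changes of medium, even when wild types need just one. Simply waiting in the present dish is likely to underestimate recovery.

1. Place each insert in a clean dish with 1.2 mL of prewarmed, drug-free medium containing 0.1 mM luciferin.
2. Give the wild-type and vehicle dishes the same change.
3. Seal the dishes and acquire data at 36 °C for seven days or longer.
4. Correct for drift and score repeated peaks against each explant's pretreatment intervals. Mutant cycles run near 18 hours and vary by several hours. The early hump does not qualify.
5. Tabulate recovery after each washout. Defer viability challenges until this recording is complete.

The cause could be residual inhibitor or a need for renewed stimulation, and the supporting evidence is only qualitative. To check for a handling effect in the next run, include mutants that receive fresh drug at both transfers.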